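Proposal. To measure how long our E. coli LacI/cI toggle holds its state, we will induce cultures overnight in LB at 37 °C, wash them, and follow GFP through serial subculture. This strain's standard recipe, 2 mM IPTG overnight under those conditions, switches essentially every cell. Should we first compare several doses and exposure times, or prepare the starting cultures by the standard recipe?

Review. Reliance on one traditional concentration made me look twice, because an input that suffices for one task may fall below threshold in a tougher one and conceal a real ability. With toggles, that happens when a dose meant for prolonged induction is used to judge brief pulses. The circuit seems to need hours, although five times the concentration may do the job in about 30 minutes.

The trouble requires a move to a more demanding task, and you are making none. Strain, medium and exposure are those for which the recipe works, and you are making no claim about speed. There is no unswitched population for a higher dose to recruit.

Take the second course. Induce overnight at 2 mM, wash twice, and report the fraction still on against time since washout, stating the induction and subculture conditions.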